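Removing eight supplements from adult pituitary medium lets newborn mouse cells form far more organoids, or miniature tissues, with no detectable change in adult yield. The full recipe masks their capacity, possibly because they make several ingredients themselves.

Stem-cell-derived lung cells also suffer under another cell's regime: the fibroblasts that tissue-derived cells require erode their identity. In each case, uniform conditions make one group look worse than it is.

Worked case

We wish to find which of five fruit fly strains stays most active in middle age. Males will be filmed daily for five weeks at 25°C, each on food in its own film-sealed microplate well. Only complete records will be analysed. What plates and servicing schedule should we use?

Diverse subjects again share an environment, and those least suited to it will be misrepresented. The strains stand where the cell types did, and the ageing well replaces the medium or fibroblasts. Sensitive strains could lose many records, leaving a few unrepresentative survivors to define their activity.

Such losses appear to arise from condensation rather than drying food, and tolerance varies by strain. Larger wells, though tempting for filming, don't prevent them and may harm older flies. Fresh plates every 2–3 days improve survival where weekly changes fail. Use 96-well plates with about 170 µL of cooled, surface-dry food. Whereas the lung cells need separate regimes, move all five strains together, three times a week, preserving well positions.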